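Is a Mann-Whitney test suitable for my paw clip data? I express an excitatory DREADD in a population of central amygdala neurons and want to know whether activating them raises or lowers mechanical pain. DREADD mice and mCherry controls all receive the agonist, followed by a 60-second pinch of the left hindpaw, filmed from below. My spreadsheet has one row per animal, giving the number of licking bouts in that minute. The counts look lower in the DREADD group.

Best answer: Most people would compare those counts and call a drop analgesia. However, licking can fall in either direction of effect. Relieved mice have little reason to lick, while sensitized mice may be too busy shaking the paw. No statistical test on that column separates the two.

Make shaking time a main outcome, next to licking with the clip attached and licking once it is off. Log episode onsets and offsets for both behaviors across an unstimulated period after agonist, the pinch, and about five further minutes, then report durations and bout numbers. Keep that last window identical for everyone and longer than control recovery. If your recordings end at removal, extend them next time.

Should your DREADD mice shake more and carry on licking after the mCherry mice have stopped, activation heightened their response. Should both behaviors decline, with normal locomotion and no jumping or escape taking over, you can argue for relief.

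Support for this reversal is still narrow, so inspect individual bout timelines and check the direction with another sustained stimulus, such as mustard oil.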